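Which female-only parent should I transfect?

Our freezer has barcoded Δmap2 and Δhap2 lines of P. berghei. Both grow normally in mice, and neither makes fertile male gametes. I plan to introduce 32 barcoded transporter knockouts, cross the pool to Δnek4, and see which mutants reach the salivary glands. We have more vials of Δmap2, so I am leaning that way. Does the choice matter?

Yes, and I would thaw Δhap2. Male sterility and healthy blood growth do not tell you whether a deletion is harmless once fertilization has happened. In a cross to Δnek4, expect the Δmap2 barcode to make up a steady half of blood reads, then a smaller and widely varying fraction in oocysts and sporozoites. Your transporter phenotypes would be superimposed on that disturbance.

The evidence for this preference is limited, so run a pilot before committing:

1. Feed four batches of roughly 50 mosquitoes, keeping a sample of each blood meal.
2. Collect midguts around day 12 and glands on day 21.
3. In every sample, divide the parent line's barcode reads by the sum of parent and transporter barcode reads.
4. Compare the mosquito values with 50%, using the spread among blood replicates as your guide to normal noise.

The 50% expectation holds provided each mutant has exactly one parent barcode and one transporter barcode. Scale up if the fraction stays there through the glands. If it sinks or scatters, replace the female line.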